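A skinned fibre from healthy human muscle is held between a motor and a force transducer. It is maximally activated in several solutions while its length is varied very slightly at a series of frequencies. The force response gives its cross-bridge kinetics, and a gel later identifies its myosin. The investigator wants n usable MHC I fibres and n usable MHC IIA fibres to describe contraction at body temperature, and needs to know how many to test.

A fibre contributes data only if it belongs to the wanted type and passes quality control. If that type has share p and exclusion fraction e, testing N fibres yields Np(1 − e) usable records on average. Hence N = n/[p(1 − e)], evaluated for whichever type demands more.

The decisive input is e. The reputation of fast fibres for deteriorating when warm suggests a value above one half. Yet damage probably depends strongly on attachment and imposed movement, so that guess can be tenfold too high. Expect e near 0.05 for both types under the following procedure.

1. Fix both ends with dye-marked glutaraldehyde, 1–2 mm apart, and put fresh T-clips on the fixed regions.
2. Supply 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. Set sarcomeres to 2.65 µm, activate maximally at 15°C, relax, and reset their length.
4. Warm the relaxed fibre to 37°C over 1–2 minutes, rezero force, and pass through low-EGTA pre-activating solution.
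5. Record plateau tension in up to four randomly ordered solutions. Repeat the order without relaxing, oscillating by 0.05% of length at 3–200 Hz for about 40 seconds each. Activation lasts roughly three minutes.
6. Fit the complex modulus, check tension around each sweep, and exclude poor fits or tension losses above 10%.

Because e is similar for both types, the smaller p determines N. With roughly 35% MHC I and 55% MHC IIA, the slow fibres are limiting. For n = 20, N = 20/(0.35 × 0.95), or 61. A cautious e of 0.12 gives 65.

Cooling could therefore save only a few fibres, while it can reverse a solution's effect on kinetics.

These expectations rest on one laboratory's experience and may omit preparation breakages. Tally your own losses, and inspect fixation and handling if they clearly exceed 12%. Large length changes, longer activations, MHC IIX fibres and diseased muscle each need their own estimate of e.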